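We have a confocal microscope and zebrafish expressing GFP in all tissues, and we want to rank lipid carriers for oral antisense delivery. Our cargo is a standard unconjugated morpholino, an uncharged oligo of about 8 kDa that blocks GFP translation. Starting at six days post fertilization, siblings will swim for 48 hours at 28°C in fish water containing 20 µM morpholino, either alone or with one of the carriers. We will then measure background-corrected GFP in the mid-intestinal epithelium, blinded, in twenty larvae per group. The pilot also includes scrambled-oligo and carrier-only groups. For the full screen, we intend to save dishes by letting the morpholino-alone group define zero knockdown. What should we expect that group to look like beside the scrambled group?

Bare morpholinos cross cell membranes poorly, so little should enter through the skin. By six days, however, your larvae have an open gut and swallow the surrounding water. The mid-intestine also contains lysosome-rich enterocytes, which specialize in taking up macromolecules from the lumen, so you are measuring an unusually well-exposed tissue.

At 20 µM, each nanolitre holds 20 femtomoles, or 0.16 ng. Assuming a larva swallows a few nanolitres an hour, 48 hours brings in roughly 100 to 200 nl, containing 2 to 4 picomoles, or about 15 to 30 ng. For comparison, a few nanograms injected can silence a gene throughout an embryo. If a tenth of the swallowed dose enters about a nanolitre of epithelium, its concentration there reaches several hundred micromolar.

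Most of that will stay in endosomes and lysosomes, which is the strongest argument for seeing no effect. Yet morpholinos resist digestive and lysosomal enzymes, so the store persists and has two days to leak. An escape of just 1% would give a few micromolar in the cytoplasm, enough to inhibit translation. An escape of 0.01% would do little, and this fraction is the least certain part of the estimate.

Existing GFP could hide the effect, but only partly. With a half-life of about a day, a complete block would leave a quarter of the signal after 48 hours, and a half block about 60%. Slower turnover would shrink those differences. If larvae vary by 20%, twenty per group gives a standard error on the difference of about 6%, so a fall of a fifth should usually show.

Expect the morpholino-alone group to risk being noticeably dimmer than the scrambled group, perhaps by tens of percent. I consider real knockdown somewhat more likely than none, and using that group as zero would then hide it and understate total silencing. Keep the scrambled group as your zero in the full screen, and rank carriers by how much they improve on morpholino alone.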